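Whatever opens up a sample may also carry pieces of it away.

The metal-binding chemical EDTA separates ribosomes into their two subunits by taking up magnesium. It also slackens their RNA, so some proteins drop off, and an observer could decide that they never belonged there.

Microbiologists use the same chemical to help fluorescent probes reach bacterial walls. Some species then stop labelling, possibly because the surface layers bearing the binding sites are shed. Either way, handling hides a real association.

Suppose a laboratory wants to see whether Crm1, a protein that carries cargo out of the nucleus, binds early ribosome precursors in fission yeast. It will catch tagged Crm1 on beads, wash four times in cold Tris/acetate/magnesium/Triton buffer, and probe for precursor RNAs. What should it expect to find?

Again, attachments must endure a treatment before being seen, and susceptible ones will be undercounted. Here the buffer is the treatment, and the precursors could falsely appear unbound.

In budding yeast, that buffer can lose all Crm1's pre-ribosomes while serving assembly factors well. The cause is unknown, and the successful alternative actually contains EDTA. For fission yeast, a false negative is only a suspicion. To check, process half the extract in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, without added Ran. Interpret missing early precursors only if the established cargoes, pre-40S and pre-60S particles, are recovered.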